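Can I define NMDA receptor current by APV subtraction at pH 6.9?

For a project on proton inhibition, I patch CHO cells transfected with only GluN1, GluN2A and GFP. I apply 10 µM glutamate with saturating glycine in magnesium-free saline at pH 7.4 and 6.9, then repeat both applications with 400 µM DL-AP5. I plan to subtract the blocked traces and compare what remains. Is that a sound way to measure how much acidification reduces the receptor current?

Best answer: Your subtraction is sound. Mild acidity becomes a problem with DL-AP5 in cells that express the proton-gated channel ASIC1a, such as cortical neurons. Both L-AP5 and glutamate enhance that channel's current, so you would use pure D-AP5 there. You are recording from CHO cells, which have no appreciable native ASIC current, and you have not introduced the channel.

Proceed in the ordinary way. Set the pH of each solution after all additions, and hold the same voltage throughout. At each pH, record the agonist response, equilibrate with AP5, and record again. Check that the block is essentially complete, then wash out and confirm recovery so that rundown is not counted as inhibition.

Subtract each blocked trace from its partner at the same pH, and measure the differences over the same time window. Fractional inhibition is 1 − I(6.9)/I(7.4), where I is the subtracted current. Calculate this for each cell, alternating the order of pH between cells. You can interpret it as proton inhibition of your expressed receptors.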